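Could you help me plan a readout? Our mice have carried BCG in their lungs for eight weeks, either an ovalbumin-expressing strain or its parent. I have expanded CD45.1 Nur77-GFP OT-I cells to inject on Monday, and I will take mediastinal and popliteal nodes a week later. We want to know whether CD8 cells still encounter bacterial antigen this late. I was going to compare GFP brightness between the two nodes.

Let division decide, because day-seven GFP in expanded cells can look identical with and without antigen while proliferation differs severalfold. Label with CellTrace Violet just before injection. For each node, calculate the percentage of CD45.1 donors as dim as unlabelled host CD8 cells, then subtract the parental group's mean from the ovalbumin group's. A reproducibly positive difference indicates recognition.

Popliteal nodes cannot be your negative control, since distant nodes may respond equally despite scant microbial DNA. Evidence for these problems is limited to Toxoplasma, so check whether GFP separates your two infections.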